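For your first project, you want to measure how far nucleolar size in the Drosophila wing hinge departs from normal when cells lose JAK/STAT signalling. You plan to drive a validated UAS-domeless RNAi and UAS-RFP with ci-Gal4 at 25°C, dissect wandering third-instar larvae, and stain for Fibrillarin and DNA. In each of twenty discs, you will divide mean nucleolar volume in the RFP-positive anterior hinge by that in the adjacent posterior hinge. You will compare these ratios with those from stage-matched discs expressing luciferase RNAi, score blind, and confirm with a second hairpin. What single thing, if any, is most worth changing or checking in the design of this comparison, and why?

The ratio measures departure from normal provided that the knockdown is specific, natural differences between compartments are accounted for, and the posterior hinge remains normal.

A validated hairpin and a second one make off-target effects unlikely. The luciferase discs account for both the ordinary anterior-posterior difference and the burden of expressing Gal4, RFP and a hairpin. Stage matching and blind scoring deal with much of the remaining bias.

The posterior reference is less secure. Its cells do not express the RNAi, but they belong to the same growing organ. JAK/STAT signalling supports hinge growth, and ci-Gal4 reduces it across the whole anterior compartment for much of development. When growth is impaired in one wing compartment, the other can slow as well, helping to preserve proportions. Nucleolar size tracks ribosome production and growth, so it is just the kind of trait that could follow. If anterior nucleoli shrank by 30% and posterior ones by 20%, the ratio would fall by only about 12%, and equal shrinkage would look like no effect. The error could also run the other way, if anterior cell death provoked compensatory growth in neighbouring posterior cells.

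Neither control resolves this while only ratios are compared. Luciferase discs have no growth defect to transmit, and a second effective hairpin would reproduce the same response. Whether posterior nucleoli actually change under this knockdown is unknown, but the aim is to measure the size of the departure, so even a partial response matters. Fortunately, the necessary volumes are already being collected.

The main risk is therefore that a shifting posterior reference misstates the effect, and the check most worth making is to compare absolute posterior nucleolar volumes between domeless and luciferase discs, stained and imaged together, with the disc as the replicate. The primary estimate should be knockdown anterior against control anterior, with the ratio used as a measure of departure from normal only if the posterior values agree closely.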